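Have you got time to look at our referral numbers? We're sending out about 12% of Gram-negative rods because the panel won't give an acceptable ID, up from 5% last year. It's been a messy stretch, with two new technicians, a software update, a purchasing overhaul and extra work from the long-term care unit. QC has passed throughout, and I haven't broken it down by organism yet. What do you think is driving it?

My first suspect is bench setup, through new technique or substituted supplies, but the total alone can't separate your four changes. Robust QC strains can pass despite either.

Break referrals down by organism, month, technician and source, using rates, and mark when each change happened. Clustering by technician calls for watching inoculum preparation and purity checks. A jump at the update warrants asking the vendor about database or threshold changes. If excluding long-term care restores 5%, it's probably case mix. If non-fermenters dominate, especially Stenotrophomonas maltophilia, check whether purchasing switched the oxidase reagent and retest with another brand. Some products can read that species as positive, and that one entry can derail an ID.

Then have an experienced technician repeat ten referred isolates from fresh blood agar, with measured inocula and timed oxidase readings. If they identify, retrain. If not, try the previous supplies and send the vendor the profiles.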